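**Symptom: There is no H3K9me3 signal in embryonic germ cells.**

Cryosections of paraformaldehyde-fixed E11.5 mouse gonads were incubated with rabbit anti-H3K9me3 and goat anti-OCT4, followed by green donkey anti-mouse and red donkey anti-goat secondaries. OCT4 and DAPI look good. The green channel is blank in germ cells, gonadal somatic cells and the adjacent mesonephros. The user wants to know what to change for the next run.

**Cause:** An anti-mouse secondary will not detect the rabbit primary. Fixation is the suspect when E11.5 germ cells alone go dark among normally stained neighbours, and that pattern calls for 30 minutes of post-fixation at 37 °C and confirmation in spreads. Here every cell type is blank, and the antibody mismatch explains it.

**Remedy:** Repeat the staining with a green donkey anti-rabbit secondary, include a slide without primary antibody, and check that somatic foci appear. The failed run says nothing about H3K9me3 levels and is no reason to alter fixation.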